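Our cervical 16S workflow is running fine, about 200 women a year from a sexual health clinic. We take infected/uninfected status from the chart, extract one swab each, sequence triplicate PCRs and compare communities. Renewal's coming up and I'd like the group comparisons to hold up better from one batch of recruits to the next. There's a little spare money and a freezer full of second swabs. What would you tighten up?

I'd spend the money on verifying infection status. Chart labels can reflect different tests, dates and definitions, so your uninfected group may change with each intake.

1. Run a validated multiplex NAAT on the second swabs for chlamydia, gonorrhoea, Mycoplasma genitalium and Trichomonas, provided consent covers it and they're from the same visit. Start with women labelled uninfected or diagnosed on symptoms alone, and agree with the clinic how to handle new positives. Prioritise any chart-negative women with Chlamydia reads in their 16S data, which can signal missed infection where chlamydia is common, and reclassify those who confirm. Absent reads never overturn a positive test.

2. Fix the group definitions in writing, analysing pathogens separately where numbers allow. Record recent antibiotics, bacterial vaginosis, contraception, bleeding and reason for attendance.

3. Drop to one PCR per sample after a quick comparison on about 20 extracts. Triplicates usually add little, and the savings help fund the testing.

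4. Mix groups across plates, each carrying extraction blanks, a mock community and aliquots of the same pooled specimen. Include batch in the model and report effects by recruitment year.

5. If money remains, add total 16S qPCR to distinguish changes in load from changes in proportion.

For the renewal, extract about 40 second swabs spanning years and groups together, and use that DNA for both NAAT and 16S. That gives you preliminary evidence on label accuracy and repeatability from a single thaw.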